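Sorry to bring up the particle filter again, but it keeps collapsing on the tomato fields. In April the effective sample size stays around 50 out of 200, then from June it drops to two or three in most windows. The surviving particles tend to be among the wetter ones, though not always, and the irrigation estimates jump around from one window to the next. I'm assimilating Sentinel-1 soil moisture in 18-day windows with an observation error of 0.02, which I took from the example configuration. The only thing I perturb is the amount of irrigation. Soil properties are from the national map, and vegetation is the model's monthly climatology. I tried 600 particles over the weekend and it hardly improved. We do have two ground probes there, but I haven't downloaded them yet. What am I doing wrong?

Most likely your filter is overconfident about a summer mismatch that irrigation amount alone can't explain, which more particles won't cure. Download the probes first and plot them against Sentinel-1 and a run without assimilation.

- If Sentinel-1 departs from the probes in June, the tomato canopy is probably contaminating the retrieval. An error of 0.02 is optimistic anyway, so try 0.05, increase it under dense cover, and check for offsets between orbits.
- If the model dries at the wrong rate, suspect the vegetation climatology, and substitute Sentinel-2 leaf area or a crop curve based on planting dates. A steady offset points more toward the mapped soil properties, which you can adjust against the probes.
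- If both look reasonable but observations fall outside the particle spread, your ensemble is too narrow. Perturb irrigation timing, soil properties and evapotranspiration too, and make sure the amounts cover peak demand, often 6 to 8 mm a day.
- If you apply water continuously, modeled soil can stay drier than under real pulses, favoring overwatered particles. This doesn't hold everywhere, so run equal totals both ways, and use the grower's schedule if moisture differs.

I'd rerun June with 200 particles and the larger error, then add the other changes one at a time, aiming for April's effective sample size. If it still collapses, temper the likelihood. Keep windows above about ten days, or starting moisture tends to dominate the fit. Should these fields be on drip, Sentinel-1 may barely see the wetting, and an evapotranspiration balance checked against the probes is safer for summer.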